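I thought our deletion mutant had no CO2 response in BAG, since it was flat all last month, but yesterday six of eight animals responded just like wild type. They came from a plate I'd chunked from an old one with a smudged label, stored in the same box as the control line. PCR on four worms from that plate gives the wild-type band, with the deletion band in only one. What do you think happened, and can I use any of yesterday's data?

That plate is most likely a mixture of mutant and control animals, or mislabeled controls with some mutants carried over. Three of your four genotyped worms lack the deletion, which fits well with six of eight responding. If the fourth gave both bands, it was probably a heterozygote, meaning the strains have also mated. None of this undermines last month's flat responses.

You can't use yesterday's recordings in the genotype comparison unless you kept the imaged animals and can genotype each one. Don't call the responders wild type and the other two mutant, since that assigns genotype by the result you're testing. Exclude all eight and record why. Controls from a separate, verified plate are still usable.

Thaw the frozen mutant stock, or return to a clearly labeled plate from last month. Failing that, single 12 to 20 L4s from the mixed plate, let them lay, and genotype the mothers, keeping a line with only the deletion band and the sensor. Include known wild-type and mutant DNA, and confirm homozygosity with a primer inside the deletion, since the shorter product can outcompete the wild-type one.

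Genotype the control line too, then freeze the verified strains and store them in separate boxes. At the next session, recover each worm after imaging for PCR.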